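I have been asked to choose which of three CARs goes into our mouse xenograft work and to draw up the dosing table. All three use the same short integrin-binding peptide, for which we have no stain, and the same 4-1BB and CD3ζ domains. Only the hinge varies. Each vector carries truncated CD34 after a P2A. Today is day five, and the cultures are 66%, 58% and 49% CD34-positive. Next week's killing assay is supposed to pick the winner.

The dosing arithmetic is easy, but it assumes that a CD34-positive cell carries about as much receptor in one culture as in another. Two proteins made from one transcript need not both accumulate. One of these vectors could give plenty of CD34 and hardly any CAR, and I would blame its hinge for poor killing. Nobody knows how often that happens, so I need to see CAR protein from all three before I normalize anything.

Today I will wash and lyse about five million cells per culture, along with untransduced cells from this donor. I will add a known expressing CAR and marker-free versions if we have them. Equal amounts of protein go on a reducing gel. I will probe for the cytoplasmic region of CD3ζ, which all three share, starting near 0.2 µg/mL. GAPDH can run close to small CARs, so it gets a different antibody species and fluorescence channel.

Every lane should show endogenous CD3ζ near 16 kDa. The CAR should be absent from untransduced cells and run at about 0.11 kDa per residue, plus glycosylation. Anything much heavier could be an uncleaved CAR-CD34 fusion. From unsaturated bands I will calculate (CAR ÷ GAPDH) ÷ CD34-positive fraction, a rough comparison with no validated cutoff.

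If the values are comparable, I can match the CD34 fractions with untransduced cells and base effector ratios and doses on CD34-positive counts. If they differ substantially, I must report the ranking as confounded. A faint or missing CAR band despite good CD34 and endogenous CD3ζ means failed expression, which a larger dose cannot correct. I would then sequence that plasmid and test it without the marker cassette. If expression and function returned, I would compare all three marker-free, or in another shared format that I had verified.

My report should also say that the blot measures total protein and leaves surface display unproven.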